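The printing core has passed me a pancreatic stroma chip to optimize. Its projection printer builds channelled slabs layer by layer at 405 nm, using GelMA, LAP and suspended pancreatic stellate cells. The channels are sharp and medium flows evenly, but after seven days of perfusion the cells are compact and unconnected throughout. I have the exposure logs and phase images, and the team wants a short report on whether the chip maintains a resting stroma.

A quick report that the chip preserves quiescence could be describing dead cells. A projector drives the same LAP chemistry as a curing lamp, and a few hundred mJ/cm² can badly injure stellate cells even with little initiator. Radicals are the probable culprit, and good perfusion afterward will not undo the damage.

I will start with live/dead staining of a slab. From the logs, I will calculate dose as mW/cm² multiplied by seconds, remembering that earlier layers can receive additional light.

For the next print, the cells will spend two hours at 37 °C in medium with 5 mM neutralized N-acetylcysteine. After washing three times in PBS, I will harvest them, mix the ink and print at once. This puts the protection inside the cells and leaves the ink able to solidify. I will also minimize LAP and exposure.

I expect partial rescue and branching networks within a week, but printing may demand more LAP than the pretreatment can offset. Unprotected prints and day 7 viability counts will let me check.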